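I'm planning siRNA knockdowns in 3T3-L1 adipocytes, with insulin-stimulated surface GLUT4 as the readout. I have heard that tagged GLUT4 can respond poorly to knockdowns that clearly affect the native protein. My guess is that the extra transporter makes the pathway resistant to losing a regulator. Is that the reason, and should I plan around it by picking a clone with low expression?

It might be, but nobody has established that, so low expression is no guarantee. The line known to largely miss knockdown effects has only about twice the normal GLUT4, with similar fractionation and undiminished Akt inhibitor sensitivity. Another possibility is that a surface/total readout from a non-native promoter hides losses of endogenous protein.

Plan around the effect itself. Any clone you want to use should first match parental cells in how far Rab10 and Trarg1 siRNAs lower surface/total GLUT4, and its important negatives will still need parental retesting. For this experiment, measure endogenous surface and total GLUT4 in parental cells.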